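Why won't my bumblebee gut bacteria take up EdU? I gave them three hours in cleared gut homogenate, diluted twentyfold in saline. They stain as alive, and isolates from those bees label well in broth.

Most likely they are alive but too starved to replicate. Homogenate diluted twentyfold in saline offers little food, and viability stains generally report intact membranes, whereas EdU needs active DNA synthesis. Your isolates show that at least those strains can label when fed.

I'd repeat with the broth that worked, mixed with homogenate at 0, 25, 50, 75 and 100% broth, using 10 to 20 µM EdU or your proven dose, and sampling at one, three and six hours. Half broth is a reasonable start for mouse feces, but bees may differ, so choose the least broth that labels about as well as pure broth. Match the isolates' temperature and atmosphere, typically about 34 °C with 5% CO2 or reduced oxygen. If you want to stay closer to gut conditions, try less dilute homogenate buffered near pH 6 with about 10 mM each of glucose and fructose, checking it against broth because sugars alone may not be enough. Added food means you're measuring capacity to grow, so use the shortest pulse that works.

In the same run, put a washed, growing isolate into your current mix, broth, and broth plus homogenate, with a no-EdU control. Failure only in your current mix points to starvation. Failure in both homogenate tubes suggests inhibition or competing thymidine from host tissue, so wash the cells and try more EdU. If the isolate labels everywhere, suspect stress during extraction, and work faster with 30 to 60 minutes of recovery in broth.

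Should gut cells still stay negative, try HPG labeling, which reports protein synthesis and doesn't require replication.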